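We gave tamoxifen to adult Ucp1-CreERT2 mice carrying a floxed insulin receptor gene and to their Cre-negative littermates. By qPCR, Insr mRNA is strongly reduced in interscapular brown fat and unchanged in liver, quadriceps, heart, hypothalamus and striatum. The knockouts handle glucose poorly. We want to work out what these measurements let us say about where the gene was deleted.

Neither brain sample tests the choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells.

Consider how each measurement forms. If recombined cells originally supplied a fraction f of a sample's transcript, complete loss leaves 1 − f. Product doubles every cycle, so the threshold arrives −log2(1 − f) cycles later. For f = 0.9, that is 3.3 cycles. For f = 0.02, it is 0.03, well within pipetting noise. A structure that never enters the tube contributes no shift at all.

Adding plausible organs fixes neither dilution nor an unexpected location. It follows that you must see individual cells before choosing samples. Cross this driver to Rosa26-tdTomato, reproduce your induction conditions, and survey organs broadly, sectioning the ventricles with the plexus intact. Then test each fluorescent site for the deleted Insr allele, since reporters can recombine more easily.

Until then, list the tissues measured and name the choroid plexus as a reported site you did not examine. The evidence there is limited and qualitative, and does not establish Insr loss.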